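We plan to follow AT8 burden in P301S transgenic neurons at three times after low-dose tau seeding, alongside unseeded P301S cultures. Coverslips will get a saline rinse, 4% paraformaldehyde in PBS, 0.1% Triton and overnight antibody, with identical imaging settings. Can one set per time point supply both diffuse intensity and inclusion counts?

Best answer: Detergent in a protocol measuring loosely held material is worth a pause, because whatever it washes out looks as though it was never there. Native gels have a related problem, where Coomassie dye can split ATP synthase and make it seem unassembled.

That loss requires the material still to be free to leave. Extracting unfixed P301S neurons can hide widespread seed-induced AT8 and make inclusion-negative cells look unaffected. Your Triton, however, comes after paraformaldehyde has crosslinked soluble tau in place.

So use one set, processed as written. Labs differ on whether seeding raises diffuse AT8, so check that in the unseeded comparison you already have. If the groups separate, report early pathology alongside inclusions. If both are high, omit the early class and identify inclusions with a co-stain such as pFTAA.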